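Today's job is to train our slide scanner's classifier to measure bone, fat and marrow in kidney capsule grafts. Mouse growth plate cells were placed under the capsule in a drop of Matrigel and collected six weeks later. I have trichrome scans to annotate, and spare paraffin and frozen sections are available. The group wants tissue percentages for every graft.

The cells went in with Matrigel, whose remnants can leave holes shaped just like adipocytes. If I label by appearance, the classifier will repeat my mistakes everywhere. Before annotating, I'll request perilipin on neighboring sections and Oil Red O on frozen ones, each beside known adipose tissue. My fat label will require a positive rim with lipid support, and spaces lacking both get "probable matrix." Dense nuclei could simply be infiltrate, so my marrow-like label will require sinusoids, megakaryocytes and varied blood precursors resembling those inside a normal bone.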